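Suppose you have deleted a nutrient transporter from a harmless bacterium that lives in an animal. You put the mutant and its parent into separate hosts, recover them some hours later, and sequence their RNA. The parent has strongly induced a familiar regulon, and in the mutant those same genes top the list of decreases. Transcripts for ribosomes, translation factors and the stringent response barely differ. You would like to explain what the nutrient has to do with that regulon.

Most of you would begin by looking for a way the nutrient could act on the regulator. But think about a cell that is alive and has stopped responding. It misses everything the parent turns on, so the parent's most strongly induced regulon becomes its most striking defect. Don't the normal ribosomal and stringent-response transcripts rule that out? They do not, because RNA-seq gives you proportions, and proportions can hold while synthesis collapses.

So ask the cell to do something unrelated. Put an inducible fluorescent reporter, perhaps one driven by anthydrotetracycline, into both strains and verify it in culture. It must be inducible, because a constitutive marker shows you protein made earlier. Then induce inside the host, in one group just after entry and in another at the hour you took RNA. Include vehicle controls both times, and use the briefest pulse that clearly lifts the parent above vehicle. The early pulse establishes that delivery and reporter both work in the mutant.

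Identify every bacterium with a separate label. For each biological replicate, divide the number above the vehicle threshold by the total, and compare with the time-matched parent. Take viable counts as well, since death also produces darkness.

Now read the result. A response that appears early and vanishes in living cells indicates quiescence. One that persists lets you pursue specific regulation or differences in surroundings. An unresponsive parent makes the assay uninformative.

Back this up in two ways. If there is a repressor, remove it from both strains and measure a target transcript. When the double mutant is derepressed in culture but remains low in the host, that repressor is not your explanation. Then try nutrient supplementation and transporter complementation separately, remembering that rescue of growth and expression only implicates shortage.

Our evidence for this behavior comes from a single species in cultured macrophages. Treat it as an alternative to test, unless your mutant demonstrably grows or induces other genes normally at that hour.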